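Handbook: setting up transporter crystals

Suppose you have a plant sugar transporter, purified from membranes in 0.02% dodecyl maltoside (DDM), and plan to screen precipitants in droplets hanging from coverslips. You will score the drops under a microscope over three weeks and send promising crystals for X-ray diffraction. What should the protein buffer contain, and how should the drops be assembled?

Keep the DDM. It lowers protein and peptide identifications when microdissected, formalin-fixed, paraffin-embedded tissue is digested in droplets hanging from a Teflon chip and loaded onto Evotips. Even there, labs' results vary, and users should check on their own tissue. Your goal is a crystal of intact membrane protein, which needs detergent to stay soluble, so peptide counts have no bearing on it.

1. Leave the transporter in its purification buffer, because DDM shields the surfaces normally buried in the membrane.
2. Make any dilutions with buffer containing 0.02% DDM, since falling below the critical micelle concentration invites aggregation.
3. Centrifuge the sample cold to remove aggregates that could seed precipitation.
4. Mix 1 µL of protein with 1 µL of reservoir solution on a siliconised coverslip, which limits spreading.
5. Invert the coverslip and seal it over the reservoir, so that vapour diffusion slowly concentrates the drop.
6. Hold the tray at a steady temperature, because solubility depends on it, and score the drops on schedule.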